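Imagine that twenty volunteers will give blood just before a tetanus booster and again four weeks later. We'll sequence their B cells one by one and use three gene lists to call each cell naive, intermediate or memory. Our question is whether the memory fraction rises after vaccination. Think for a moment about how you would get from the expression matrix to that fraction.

Many of you would run Seurat or SCANPY and let the biggest score decide. But in human B cells, the memory signature can beat the others even in naive cells. If most cells are already called memory before the booster, a real rise has little room to show. This happens because controls come from expression bins, and the broad top bin supplies poor matches for abundant markers. Some lists get a head start.

So we use Adjusted Neighborhood Scoring, or ANS. Put all forty samples into one normalized matrix. Set aside markers among the 50 most expressed genes. For every other marker, find 100 control genes matched to its average expression. In each cell, take the marker minus the mean of its controls, and average over the list. Now the three scores have comparable ranges, and picking the biggest makes sense.

Notice that scoring both visits together also gives them identical controls. Label the cells from that single ANS run, and then compare each volunteer's memory fraction with their own baseline.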